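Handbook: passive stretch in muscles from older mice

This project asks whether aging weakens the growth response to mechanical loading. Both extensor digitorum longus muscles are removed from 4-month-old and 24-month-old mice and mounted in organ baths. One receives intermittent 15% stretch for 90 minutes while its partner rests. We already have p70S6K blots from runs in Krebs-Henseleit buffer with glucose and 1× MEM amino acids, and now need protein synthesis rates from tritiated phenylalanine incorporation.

1. Fill the baths with high-glucose DMEM (25 mM). In supplemented Krebs-Henseleit, stretch can activate mTOR without detectably raising synthesis, making both ages look unresponsive.
2. Pilot young muscles, labeling for the last 30 minutes with 2.7 mM phenylalanine and 10 µCi/mL tracer. Confirm that stretch raises incorporation, because the evidence for this medium comes from one laboratory.
3. Never approve a bath from its blots, since phosphorylation can rise while translation stays flat.
4. Repeat the signaling measurements in DMEM, so that both endpoints describe the same conditions.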